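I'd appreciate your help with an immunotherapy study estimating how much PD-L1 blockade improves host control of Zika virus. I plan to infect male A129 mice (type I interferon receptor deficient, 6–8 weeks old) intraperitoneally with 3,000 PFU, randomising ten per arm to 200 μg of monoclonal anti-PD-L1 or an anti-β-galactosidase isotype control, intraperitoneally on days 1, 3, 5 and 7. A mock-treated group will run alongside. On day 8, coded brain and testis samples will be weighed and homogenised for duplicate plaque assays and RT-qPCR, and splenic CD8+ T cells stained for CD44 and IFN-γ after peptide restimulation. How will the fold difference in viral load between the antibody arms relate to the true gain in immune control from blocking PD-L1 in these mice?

The comparison relies on the two antibody arms differing only in PD-L1 blockade. One possible exception is a direct antiviral action of anti-PD-L1. However, PD-L1 is not a recognised Zika entry receptor, and a monoclonal against it has no expected affinity for virions. An accidental activity would have to suppress replication substantially to distort the result, which is implausible. Carried-over antibody should likewise leave plaque counts alone, and RT-qPCR provides a readout independent of neutralisation.

The control antibody must also be inert. Its target is bacterial β-galactosidase, which could matter in a mouse expressing lacZ, but the A129 knockout is not a lacZ reporter line, and the mouse's own lysosomal enzyme is a very different protein. With isotype, dose and schedule matched, nonspecific immunoglobulin and injection effects should largely cancel.

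Unequal survival would not cancel. A129 mice can reach humane endpoints around day 8, depending on the viral isolate, and blockade could aggravate immunopathology. Several early losses concentrated in one arm would bias the comparison among survivors. Adults of this age are more resistant than weanlings, however, and nothing given points to such an imbalance, which would be evident from the animal records.

The fold difference should therefore approximate the true gain in host control from PD-L1 blockade, separately for brain and testis at day 8, provided loads remain quantifiable. Plaque counts measure infectious virus, whereas lingering RNA may show a smaller change. The estimate applies to these interferon receptor deficient mice, with the CD8 staining supporting, though not proving, a T cell mechanism.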